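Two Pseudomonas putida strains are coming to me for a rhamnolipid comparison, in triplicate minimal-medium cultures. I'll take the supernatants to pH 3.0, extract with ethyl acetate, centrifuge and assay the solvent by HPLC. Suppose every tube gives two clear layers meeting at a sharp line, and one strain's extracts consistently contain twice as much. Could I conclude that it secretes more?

I'm judging whole samples from one collected portion, which misleads if the remainder holds target, especially in unequal amounts. In crabs, losing hormone-rich scraps of an organ during dissection can imitate hormone release.

For that to happen here, rhamnolipid needs somewhere to be left. At pH 1 or 6 it has such a place, an interphase that probably traps it in protein, so the water empties without the solvent receiving it all. But I'll be at pH 3 in minimal medium, where over 98% leaves the water, and layers that meet directly have nothing between them to hide a twofold difference.

So yes, I could. I'll keep the ordinary method: pH 3.0, one volume of solvent to five of supernatant, and 30 minutes of shaking. Then I'll compare the strains by concentration times volume in the organic phase.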